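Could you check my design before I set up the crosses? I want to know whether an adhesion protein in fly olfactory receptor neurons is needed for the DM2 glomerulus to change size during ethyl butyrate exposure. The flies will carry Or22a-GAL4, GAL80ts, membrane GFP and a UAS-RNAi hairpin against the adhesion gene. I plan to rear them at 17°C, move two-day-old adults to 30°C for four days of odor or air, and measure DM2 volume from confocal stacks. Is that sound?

Yes. Full induction at 30°C becomes a concern when these neurons express tetanus toxin, which can damage their axons even if confined to adulthood, so that a volume change may reflect injury. Your effector is a hairpin and the flies carry no toxin, so ordinary induction is appropriate.

Put flies with a control hairpin through the same temperature shift at the same age, in both odor and air, so that warmth is not confused with knockdown. Measure raw DM2 volumes blind and compare the odor effect between genotypes. Go ahead at 30°C.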